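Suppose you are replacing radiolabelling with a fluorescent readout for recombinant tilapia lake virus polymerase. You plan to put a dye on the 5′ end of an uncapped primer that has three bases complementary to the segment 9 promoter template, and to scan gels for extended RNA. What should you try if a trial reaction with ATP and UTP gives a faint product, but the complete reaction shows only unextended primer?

Suspect the overlap before changing dyes or raising the scanner gain. This pattern occurs without any dye: an uncapped three-match primer extends weakly in ATP and UTP and undetectably in all four NTPs, while a two-match primer works in both. CTP binds opposite the second template base and may well crowd out the three-match primer, but that explanation awaits proof. The pattern itself comes from unquantified gels with one primer pair, so test it with your labelled versions.

Order a primer with the same dye that pairs with only the first two template bases. On one gel, run both primers with ATP and UTP, with those two plus increasing CTP, and with the full mix. Add up the signal above the unextended primer in each lane, because a short product can fade just by becoming longer. Some read-through is normal, as are two long, still unidentified products in the full mix.

If neither primer works, use your radioactive assay to check the enzyme and the dye's effect. If only the three-match primer loses product, build the fluorescent assay on the two-match primer.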